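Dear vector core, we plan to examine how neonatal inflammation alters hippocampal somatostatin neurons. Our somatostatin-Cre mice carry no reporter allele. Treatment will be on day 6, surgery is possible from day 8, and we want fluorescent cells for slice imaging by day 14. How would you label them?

Your target is defined by a gene whose expression might fall under stress, and fading identifiers hide the cells hit hardest. In infected cultures, for instance, dying cells lose their viral fluorescence and are mistaken for uninfected ones. If somatostatin fades, requiring it would understate your effect.

Those neurons may still be reachable. Young prefrontal neurons that recently lost parvalbumin or cholecystokinin transcript and protein can retain Cre and be labeled virally. We can only suspect this for your driver.

Please stain treated and control day 8 tissue for Cre alongside somatostatin. Retention should appear as more marker-negative cells with stable Cre totals. If those totals hold, inject our fast Cre-dependent herpes vector at that age, include Cre-negative controls, and image all labeled cells from day 11. If they fall, you will need a permanent lineage label.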